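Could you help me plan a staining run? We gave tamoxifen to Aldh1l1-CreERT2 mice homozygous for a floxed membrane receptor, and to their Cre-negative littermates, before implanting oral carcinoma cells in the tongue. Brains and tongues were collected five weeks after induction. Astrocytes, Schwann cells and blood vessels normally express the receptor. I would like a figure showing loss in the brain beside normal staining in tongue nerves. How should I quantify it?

Plan for the tongue panel to show a decrease too. Aldh1l1 overlaps with the Schwann cell marker S100 in tumor-bearing tongue, and this driver can reduce a floxed protein in those nerves, so they cannot serve as unrecombined tissue.

1. Stain spare tongue sections for Aldh1l1 and S100. If you have Cre reporter animals, also count labeled SOX10-positive nerve cells, since native expression does not prove that the transgene is active.

2. Draw glial outlines from S100 with the receptor channel hidden. Selecting bundles by receptor signal would discard those with the greatest loss.

3. Subtract background, calculate one mean per mouse, and compare genotypes.

4. Read a partial drop as compatible with Schwann cell deletion. Vessels, unrecombined cells and protein made before induction can all leave signal behind.

5. If the groups match, verify induction in the brains and test nerve DNA for recombination before calling the nerves spared.

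This prediction rests on staining for a single floxed protein, so your own sections must establish the size of the drop.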